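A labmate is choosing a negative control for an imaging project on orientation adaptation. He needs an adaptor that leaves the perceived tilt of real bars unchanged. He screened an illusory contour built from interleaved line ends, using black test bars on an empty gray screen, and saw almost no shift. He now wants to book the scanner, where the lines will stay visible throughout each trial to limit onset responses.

This screening does not qualify the control. Removing the lines at test changed the background, which can suppress an aftereffect even at constant mean luminance. With lines present throughout scanning, the supposedly inert adaptor may shift perceived tilt, and subtracting it would remove some of the signal he wants.

He should repeat the screening with the bar on continuous lines that copy the inducers' orientation, thickness, spacing and luminance. These belong midway between the adapting lines, in the same aperture, with no offsets. A version with jittered line ends stopping short of the bar will check for intersection effects. Gray and short orthogonal lines, at equal mean luminance, supply the mismatched comparisons.

For each background, he should fit the orientation giving 50% clockwise responses and subtract its unadapted value, counterbalancing blocks within observers. A reliable shift on the matched lines disqualifies the control, even if it is far below the bar-to-bar shift. The evidence for this background effect is behavioral and from few people, so he should check it with his scanner displays before booking.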